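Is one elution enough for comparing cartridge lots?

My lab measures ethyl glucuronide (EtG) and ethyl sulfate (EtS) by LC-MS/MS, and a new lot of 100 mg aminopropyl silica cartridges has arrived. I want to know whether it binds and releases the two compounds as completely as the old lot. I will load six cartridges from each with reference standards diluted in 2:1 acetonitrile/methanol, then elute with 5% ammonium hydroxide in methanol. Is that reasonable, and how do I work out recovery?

Yes, one elution is enough for this question.

Methanolic ammonia causes trouble when the cartridge carries a meconium extract, because it releases matrix interferences with the analytes. In that situation you would elute EtS with ammonia in acetonitrile, remove interferences with 1% formic acid in methanol, and elute EtG at 3%. You are loading reference standards in solvent, so there is no matrix to separate. Your eluent should recover both compounds almost completely.

1. Make the eluent fresh, since ammonia evaporates, and use the same batch for both lots.
2. Alternate old and new cartridges around the manifold. Condition each with 1 mL methanol and then 1 mL of 1% aqueous formic acid.
3. Load equal amounts of standard, keeping the flow-through. Include a solvent blank for each lot.
4. Wash with 1 mL methanol, keep that too, and dry under vacuum for 3 minutes.
5. Elute with 1 mL of your methanolic ammonia. Collect a second 1 mL separately to see whether release was complete.
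6. Add deuterated standards to the collected fractions. Adding them before loading would correct away the losses you want to measure.
7. Evaporate under nitrogen at 50 °C and reconstitute in 100 µL of 0.1% aqueous formic acid.
8. Prepare reference vials with the same amounts of analyte and internal standard, bypassing the cartridge.

Percent recovery is 100 times the analyte-to-internal-standard area ratio in the eluate, divided by that ratio in the reference. Compare the mean and spread for each lot against limits you have set beforehand. Analyte in the flow-through or wash indicates poor retention, while analyte in the second eluate indicates incomplete release.

Record the result as a check of binding and release in solvent, since it does not measure how well either lot cleans up a biological extract.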